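A fly geneticist would naturally assume that when slow-growing Minute cells cover more of a developing wing, the treatment has rescued them. But I read that, for unknown reasons, they cover more in females anyway. A batch of unsexed larvae that happens to be mostly female can pass for a rescue.

Ancient dental plaque holds a similar trap. DNA from a sister species gets assigned to the gum bacterium Tannerella forsythia. The sister lacks certain virulence genes and features more among ancient genomes, so the bacterium seems to have acquired them recently. In both cases, a change in who was sampled is credited to the whole population.

Now for my own job.

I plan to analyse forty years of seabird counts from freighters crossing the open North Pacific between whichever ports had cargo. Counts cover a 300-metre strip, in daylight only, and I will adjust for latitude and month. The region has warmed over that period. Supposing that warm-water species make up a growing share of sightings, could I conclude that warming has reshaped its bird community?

Here too, something other than my design picks the sample, and its makeup may change with time. Stretches of ocean are my sexes or sister species. If later voyages favoured warmer stretches, I would see more warm-water birds without any bird having moved. Unlike sex, though, position is continuous, so I have no two ready-made groups to separate.

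For these freighters that is only a suspicion. But in open North Atlantic plankton records, sampling bias can equal or exceed all the warming despite my two adjustments, probably because routes shift. Sampled water in the North Atlantic Drift cools while the province warms.

So I will take one gridded temperature product and fit month, latitude and year twice, to the cells and months surveyed and to the whole region. If the year slopes disagree, I will refit on consistently surveyed cells. While disagreement remains, my conclusion covers the surveyed waters only, with no attribution to regional warming.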